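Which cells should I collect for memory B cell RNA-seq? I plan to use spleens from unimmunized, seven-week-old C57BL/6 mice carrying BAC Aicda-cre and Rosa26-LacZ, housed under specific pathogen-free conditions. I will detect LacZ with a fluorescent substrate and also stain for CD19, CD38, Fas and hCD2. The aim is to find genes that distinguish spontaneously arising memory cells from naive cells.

**Best answer:** The standard choice is mature, non-germinal-center LacZ⁺hCD2⁻ cells, but that gate assumes labeling starts with antigen activation. In young mice of this cross, transitional T2 cells are already labeled about as frequently as mature cells, at a little below one in ten. Your "memory" library would therefore likely include naive cells.

Not every lab gets the same result, so look at your own animals before sequencing. Stain about three unimmunized seven-week-olds, and draw the LacZ gate using a Cre-negative littermate. Compare labeling in splenic CD93⁺ T2 cells, mature hCD2⁻ non-germinal-center cells and germinal center cells.

If T2 cells are almost all negative and germinal centers label well, the standard gate is fine. If T2 labeling is substantial, start by subdividing that gate. Keep IgG⁺ or IgA⁺ cells, plus IgM⁺ cells that fall outside the marginal zone gate and express CD73, CD80 or PD-L2. The purity of this selection is unproven, so call it memory-enriched, and sequence it even though some true memory cells may be left behind.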